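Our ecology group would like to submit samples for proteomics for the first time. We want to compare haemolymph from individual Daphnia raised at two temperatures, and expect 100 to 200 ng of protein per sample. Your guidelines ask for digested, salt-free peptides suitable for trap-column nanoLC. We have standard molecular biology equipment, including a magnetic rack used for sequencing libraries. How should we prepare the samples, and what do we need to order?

I'd use SP3, a single-tube magnetic bead clean-up that suits your rack.

Order hydrophilic and hydrophobic carboxylate Sera-Mag SpeedBeads, sequencing-grade trypsin/Lys-C, SDS, TCEP, chloroacetamide, triethylammonium bicarbonate (TEAB), ethanol, protein low-bind tubes, glass capillaries, and LC-MS-grade water, acetonitrile and formic acid.

1. Rinse and blot each animal, draw haemolymph without puncturing the gut, and freeze immediately.
2. Bring to 10 µL in 1% SDS, 5 mM TCEP, 20 mM chloroacetamide and 50 mM TEAB, pH 8.5. Heat for five minutes at 95 °C.
3. Cool, add 20 µg of washed beads (mixed 1:1), then acetonitrile to 75%. Mix for ten minutes.
4. Wash three times on the magnet with 150 µL of 80% ethanol.
5. Digest overnight at 37 °C with 20 ng of enzyme in 10 µL of 50 mM TEAB.
6. Collect the supernatant, acidify to 1% formic acid, clear again on the magnet and freeze.

TEAB is volatile and washes off the trap, but list it on your submission. If recovery is poor, try detergent-free digestion in solution followed by C18 tip desalting.

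Send three spare animals' samples and a blank first. Then aim for about ten per temperature across replicate cultures, processed in random order. Match reproductive stage, since yolk proteins could swamp the temperature effect.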